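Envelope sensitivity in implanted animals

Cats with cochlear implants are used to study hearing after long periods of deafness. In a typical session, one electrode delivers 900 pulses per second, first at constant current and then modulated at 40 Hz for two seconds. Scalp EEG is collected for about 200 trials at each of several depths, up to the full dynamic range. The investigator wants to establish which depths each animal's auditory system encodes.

The customary analysis fits a growth curve to the cortical response at the switch, but this risks understating sensitivity. In human implant users, that response usually disappears below full depth although modulation remains encoded, leaving an inflated threshold or none. Measure the 40-Hz steady-state response during the modulation instead, and establish that it comes from neurons.

1. Sample fast enough for each pulse artifact to end before the next pulse. A rate of 262 kHz is suitable.

2. Record between the vertex and the mastoid opposite the implant. Before filtering, draw a straight line from 100 µs before each pulse onset to 900 µs after it.

3. Validate every animal, because leftover artifact can pass the statistical test. Present full-depth modulation at 34, 37, 40 and 43 Hz for about five minutes each. Regress unwrapped phase lag in degrees on frequency, and divide the slope by 360 for latency in seconds. Artifact gives nearly zero, whereas human neural responses give 30–50 ms. Phase should also agree across depths without sticking at 0° or 180°. Call contaminated animals unmeasurable.

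4. Cut two-second modulated segments containing whole cycles. Reject the 5% with the largest peak-to-peak amplitudes, and obtain the complex 40-Hz Fourier coefficient of the remaining N.

5. From the mean m and covariance S of the real and imaginary parts, calculate T² = N·mᵀS⁻¹m. Test F = (N−2)T²/[2(N−1)] on 2 and N−2 degrees of freedom at p < 0.05, and compare random halves.

6. Give the shallowest significant depth as an upper bound on threshold, with the noise, SD/√N. Flag failures at greater depths. Do not extrapolate from amplitude, which may grow little, or read absence as proof of no encoding.

Support for this procedure is limited and comes from adult humans. Species and anesthesia can alter the response, so first establish its size and delay at full depth in your own preparation.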